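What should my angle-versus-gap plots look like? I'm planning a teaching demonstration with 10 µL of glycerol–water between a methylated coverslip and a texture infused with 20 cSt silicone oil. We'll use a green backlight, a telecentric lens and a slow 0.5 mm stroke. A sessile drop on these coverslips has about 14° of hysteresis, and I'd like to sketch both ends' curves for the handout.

Best answer: Notice that your two surfaces share a liquid, so whatever flows on one can reach the other. A lubricant makes things slippery where it stays as a continuous layer. Where it spreads only partly, it can instead snag a moving edge, probably by forming a small ridge.

Your texture retains such a layer, but silicone oil only partly wets methylated glass, despite their chemical resemblance. A sketch with two flat levels 14° apart would understate the coverslip's range, and one showing a slippery coverslip would be further off still.

For the coverslip, draw a long, sloping loop without advancing or receding plateaus. The angle should fall from roughly 95° towards 65° as the gap opens, then climb back, covering about twice the dry range. Its contact radius should change by less than 0.1 mm. For the infused end, draw a nearly flat line at 98–100°, with the radius changing by about 0.5 mm, because nearly all the sliding happens there. Have students plot angle and radius separately for each plate, and dye the oil to show its arrival, since the ridge may be too small to see.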